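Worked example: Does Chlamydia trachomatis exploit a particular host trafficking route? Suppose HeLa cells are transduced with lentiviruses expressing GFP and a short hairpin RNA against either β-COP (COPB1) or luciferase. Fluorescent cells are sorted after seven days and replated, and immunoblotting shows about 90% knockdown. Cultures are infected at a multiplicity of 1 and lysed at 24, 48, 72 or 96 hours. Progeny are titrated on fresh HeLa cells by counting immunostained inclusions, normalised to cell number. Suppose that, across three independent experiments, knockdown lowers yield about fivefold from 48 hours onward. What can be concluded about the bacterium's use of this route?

β-COP is a core subunit of the COPI coat, which carries material within the Golgi and back to the endoplasmic reticulum. Cells cannot do without it. Severe depletion disorganises the Golgi, impairs secretion, disturbs endosomes and lipid storage, and typically leads to stress, growth arrest and death within days. Chlamydia, meanwhile, depends on its host for energy, nucleotides, amino acids and lipids throughout a developmental cycle of about two days.

Could the lower yield simply reflect failing host cells? That would require depletion deep and prolonged enough to damage them, and both conditions are met. The cells have lost about 90% of an essential protein, are a week past transduction before infection, and must last up to four more days. The luciferase controls share the virus and the sorting, but not this injury. Poor host health would push yield down and could readily produce a fivefold drop.

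Normalising to cell number does not solve this. It corrects for having fewer cells, but a sick cell still counts as one while supporting fewer bacteria, and cells that detach take their inclusions with them. Nor does the timing help, because few infectious progeny exist at 24 hours, so either explanation would become evident at about 48 hours. Three repeats show only that the effect is reproducible.

The experiment therefore shows that prolonged β-COP depletion reduces infectious yield, but it does not establish that the bacterium exploits COPI trafficking. To test that, use brief or partial depletion, such as an inducible hairpin, and confirm that viability, ATP and protein synthesis remain normal in parallel cultures. Check that inclusions form equally, then measure progeny per inclusion over one cycle and delivery of a cargo such as fluorescent sphingolipid. Reduced delivery and yield in demonstrably healthy cells would support use of the route.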